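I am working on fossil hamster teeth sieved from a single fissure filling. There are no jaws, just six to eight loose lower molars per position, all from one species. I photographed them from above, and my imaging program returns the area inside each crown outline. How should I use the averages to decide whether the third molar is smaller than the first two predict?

Your program returns only area, which blends length with width. A slim third molar can fall below the inhibitory cascade prediction by area while exceeding it by length. Neither measure is demonstrably better, and whether outlines prevent this conflict has not been tested.

Return to the same photographs and take replicate maximum lengths and widths. Keep length, length times width, and outline area as separate datasets. For each, put the position means into D = (M3 − 2M2 + M1)/M1. Resample teeth within positions for a 95% bootstrap interval, treating it as rough with so few specimens.

Give the direction for every measure. Write "smaller than predicted" without qualification only if the length and area intervals are all below zero. If they differ, compare mean width ratios before offering a developmental account.

Four or five teeth per position can approximate mean ratios, though that guideline has thin support, so see whether dropping single teeth changes your answer. Skip the variance tests. They require at least 40–50 complete rows, and composite rows usually inflate variance.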